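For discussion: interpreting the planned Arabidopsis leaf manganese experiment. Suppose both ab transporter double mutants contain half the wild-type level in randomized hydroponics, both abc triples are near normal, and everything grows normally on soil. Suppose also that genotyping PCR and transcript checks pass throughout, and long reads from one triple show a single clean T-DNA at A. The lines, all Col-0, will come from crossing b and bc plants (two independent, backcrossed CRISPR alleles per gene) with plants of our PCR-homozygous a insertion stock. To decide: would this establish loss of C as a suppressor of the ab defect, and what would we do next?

Each founding seed receives a whole haploid genome from the a stock, including anything that transformation or propagation left there. PCR homozygosity describes only the A locus. A second insertion or other lesion could still be segregating, so different stock plants could pass different backgrounds to the b and bc crosses. Selfing could then fix a manganese-lowering lesion in the doubles while the triples never receive it or lose it. The triples would look rescued even if C did nothing.

Independent, backcrossed CRISPR alleles make editing off-targets unlikely, but every line still draws on the same insertion stock. Agreement between two pairs reduces the odds of chance sorting without excluding it. Sorting could even be systematic: if the lesion lies near C, selecting homozygous c also selects against that segment of the stock's chromosome.

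The long reads come from a triple, precisely the plant expected to be clean under this alternative, and cannot clear the doubles. Genotyping and transcript checks argue against misidentified lines or restored A expression, but do not examine other loci. Randomization handles position effects in hydroponics, while normal growth on soil is compatible with an unnoticed manganese defect.

Sequencing the doubles might reveal another insertion, although finding one would not show that it matters. Crossing doubles to triples would separate an unlinked lesion from C but could leave a linked one confounded. Changing C within a line that already has low manganese addresses both cases, because the background stays in place.

The supposed result would thus suggest suppression without establishing it. The next step is to knock out C directly in both low-manganese doubles and compare independent edited lines with their unedited siblings in the same hydroponic design. If manganese recovers, loss of C suppresses the defect in those lines. If it stays low, drop the suppressor interpretation and sequence the doubles for a lesion inherited from the a stock.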